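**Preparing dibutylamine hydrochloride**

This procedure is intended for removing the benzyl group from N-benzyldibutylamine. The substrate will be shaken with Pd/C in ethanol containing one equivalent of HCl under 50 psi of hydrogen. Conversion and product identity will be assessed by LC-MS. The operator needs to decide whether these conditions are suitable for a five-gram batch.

1. Review the substrate, because Pd/C in HCl partly chlorinates the product when 7′-nitronaltrindole is reduced. The proposed explanations, both unproven, require a phenol or a nitro group. This simple alkylamine has neither, so the concern does not apply.
2. Keep the HCl, since protonation limits catalyst poisoning by the amine.
3. Purge with nitrogen to remove air, then hydrogenate until LC-MS shows that the starting material is consumed.
4. Filter with the catalyst kept wet, because it can ignite when dry.
5. Concentrate to collect the hydrochloride, and use these standard conditions for the whole batch.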